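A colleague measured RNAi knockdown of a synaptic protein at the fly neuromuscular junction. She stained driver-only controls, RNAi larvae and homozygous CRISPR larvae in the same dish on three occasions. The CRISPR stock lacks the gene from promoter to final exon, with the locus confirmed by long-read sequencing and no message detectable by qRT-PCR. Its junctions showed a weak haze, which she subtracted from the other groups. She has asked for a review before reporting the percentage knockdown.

Her subtraction is appropriate. The question to ask of any genetic blank is whether it could still make the protein. That is a real possibility when an edit destroys only the start codon or introduces a frameshift right behind it. Such alleles can retain their mRNA, and ribosomes may begin at an in-frame ATG farther along, so subtracting their staining can remove true signal.

Her stock has no gene left to transcribe, and both the DNA and the RNA have been examined. The haze can therefore be assigned to tissue fluorescence and antibody sticking to other things. This stock is also a better blank than a preparation without primary antibody, because it captures the primary's nonspecific binding.

She can finish the analysis in the ordinary way.

1. She should confirm that laser power, gain and exposure were constant within each session and that the measured pixels are unsaturated.
2. She should outline junctions with an independent neuronal marker, so that dim and bright terminals are selected alike, and use the same muscle and segments throughout.
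3. She should average junction intensities within each larva, then average the larvae of each genotype within each session.
4. For each session, she should compute the fraction remaining as (R − N)/(C − N). Here R is the RNAi mean, C is the driver-only mean and N is the deletion mean. The percentage knockdown is 100 times one minus that fraction.
5. She should report all three session estimates with their mean and spread, and show the individual larvae. Any slightly negative corrected values should stay in, since rounding them up to zero would bias the average.

Her methods section should state the extent of the deletion and how it was confirmed. She needs no further allele or antibody to justify this blank, and the result can be reported as calculated.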